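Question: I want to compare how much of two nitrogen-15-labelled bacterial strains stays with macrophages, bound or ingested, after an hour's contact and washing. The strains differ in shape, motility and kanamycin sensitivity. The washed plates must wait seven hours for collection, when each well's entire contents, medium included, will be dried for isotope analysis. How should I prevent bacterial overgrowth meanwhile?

Best answer: Keeping cells in an antibiotic for hours invites a question about where it goes, since material outside tends to be carried in. Probably for that reason, even weak kanamycin can reduce live bacteria inside macrophages and fake a survival disadvantage for the more sensitive strain. Anyone counting colonies should use a brief kill, wash, omit the drug and monitor the supernatant.

For that to mislead you, though, your signal would have to depend on the bacteria staying alive. Your last wash fixes the amount of label in each well. Dead bacteria carry the same nitrogen, and whatever they release is collected with the medium.

Use ordinary kanamycin-containing medium, at a dose that holds both strains in check, and leave it on until collection.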